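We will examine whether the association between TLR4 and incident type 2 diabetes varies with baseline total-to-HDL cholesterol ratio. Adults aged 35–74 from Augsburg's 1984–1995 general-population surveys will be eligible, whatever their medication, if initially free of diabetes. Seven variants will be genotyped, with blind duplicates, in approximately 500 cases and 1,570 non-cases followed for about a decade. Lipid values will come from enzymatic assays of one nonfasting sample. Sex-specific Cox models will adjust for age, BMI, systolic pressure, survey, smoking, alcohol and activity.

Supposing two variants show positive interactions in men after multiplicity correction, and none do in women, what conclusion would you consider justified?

Eligibility regardless of medication stands out, because lipid-lowering treatment changes the very ratio being tested as a modifier. A treated participant would be placed lower on the cholesterol scale than their earlier exposure warrants.

To generate the interaction, however, treatment would have to misplace a substantial number of people, or be strongly tied to both genotype and diabetes risk. These are general-population samples from 1984–1995. Statins arrived partway through that period and became widespread later, and older drugs such as fibrates were used sparingly. As a rough estimate, only a few percent would have been treated at baseline. Prescribers did not know anyone's TLR4 genotype, and there is little reason to expect carriers to be treated much more often. A modest shift in so few values, shared across genotypes, would most likely blur an interaction slightly, so it does not change my reading. The nonfasting sample is also adequate, since total and HDL cholesterol move little after meals.

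I would conclude that, among men in this population, the association between these two variants and incident type 2 diabetes depends on the baseline total-to-HDL ratio. The hazard ratio associated with the variant alleles rises as the ratio rises, after adjustment for the listed risk factors. The authors should present genotype hazard ratios with confidence intervals at low, middle and high ratios, and report linkage disequilibrium between the variants, which may mark a single signal.

In women, the justified statement is that no interaction was detected. Claiming that the sexes differ would require a direct comparison of their interaction estimates. The finding in men is evidence of effect modification that merits independent replication, although it does not identify a causal variant or mechanism.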